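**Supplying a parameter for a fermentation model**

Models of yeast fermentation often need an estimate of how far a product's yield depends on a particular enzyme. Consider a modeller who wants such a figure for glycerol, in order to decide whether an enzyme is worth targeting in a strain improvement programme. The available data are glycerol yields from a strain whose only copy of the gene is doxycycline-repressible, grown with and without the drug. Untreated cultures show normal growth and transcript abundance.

The model describes ordinary yeast, so its parameter must be measured against ordinary yeast. Replacing a promoter can reduce a gene's function without disturbing growth or average transcript abundance. If the replacement has already halved the yield and doxycycline does little more, the drug comparison will lead the modeller to dismiss a valuable target.

Ferment three strains in parallel, with and without drug: the parent, the conditional strain, and that strain carrying an integrated copy of the gene with about 1 kb of each native flank. Denote the untreated parent's yield by W, and the conditional strain's untreated and repressed yields by U and R. Divide R by any fold change the drug causes in the parent.

Give the model R/W, which equals (U/W) × (R/U). The ratio R/U is an acceptable substitute only when replicate cultures place U/W convincingly close to 1. Attribute a baseline deficit to the gene only if the native copy restores the yield, and confirm it in an independent transformant. Because repression may leave some enzyme, complete loss could have a larger effect.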